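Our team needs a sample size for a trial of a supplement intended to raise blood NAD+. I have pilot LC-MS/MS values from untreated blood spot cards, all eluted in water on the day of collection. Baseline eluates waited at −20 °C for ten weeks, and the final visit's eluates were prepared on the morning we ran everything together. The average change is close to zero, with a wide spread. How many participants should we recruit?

Hold off on the power calculation, because your baselines may be inflated. Cards lose NAD+, but water eluates can gain it while frozen, often around twofold. Only your baselines had that opportunity. This could erase a real response, widen the spread and make deficient participants look replete. Sharing a run does not remove the bias, and no single divisor will fix it.

First, obtain trustworthy pilot values. Sample onto guanidinium-coated cards, chill them and extract after the same short interval at each visit. Use water containing labelled standard, followed directly by two volumes of acetonitrile, and only then freeze. Either the coating or the solvent prevents the gain.

Its time course is unknown, so check your own card and extract delays separately in several people, including some with low NAD+. Aim for stored values within 15% of initial ones and agreement with freshly extracted blood.

Then estimate the standard deviation, s, of individual changes. For a worthwhile difference d, recruit about 16s²/d² per arm, giving 80% power at two-sided 5% significance.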